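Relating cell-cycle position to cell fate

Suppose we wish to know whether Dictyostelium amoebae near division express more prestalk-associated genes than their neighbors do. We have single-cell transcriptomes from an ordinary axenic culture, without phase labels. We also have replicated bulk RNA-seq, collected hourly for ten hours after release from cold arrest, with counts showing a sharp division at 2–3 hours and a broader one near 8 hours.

The direction of the fate association depends on which bulk samples define M/S. The sharp first division is tempting, but transcripts rise before cells split, and by 3 hours G2 growth genes are peaking. Even the mitotic-looking 1-hour sample shows few M/S markers of unperturbed cells. Comparing 2–4 with 6–8 hours can thus exchange the phase labels and invert the biological conclusion.

Take 5–7 hours, the lead-in to the second division, as M/S and 3 hours as the reference, omitting 0–2 hours. Because evidence for these times is slight, confirm them. Bin genes by peak hour, cluster the single cells independently, and test cluster markers against each bin hypergeometrically, with genes measured in both datasets as background. Place the M/S window where cytokinesis-cluster markers peak and the reference where translation-cluster markers peak.

Retain genes peaking in the M/S window and significantly above the reference. Remove any shared with the prestalk list, average each set's scaled expression per cell, and correlate the two scores. When interpreting the association, remember that high M/S scorers probably include late-G2 cells.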